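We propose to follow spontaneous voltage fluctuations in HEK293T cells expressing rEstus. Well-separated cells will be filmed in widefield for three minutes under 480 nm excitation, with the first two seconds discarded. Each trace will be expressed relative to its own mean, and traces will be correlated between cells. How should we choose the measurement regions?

Light from a neighbour's membrane could create false correlations, but your cells are well separated. A subtler question is whether outlining a cell credits its surface with signal from elsewhere, since mixed totals exaggerate the component they are named for. Counting all non-host sequencing reads as bacterial does this, because host repeats remain among them.

With rEstus, internal compartments can be bright at 400 nm, probably through acidity, making whole-cell F480/F400 ratios read too depolarized. Absolute voltages therefore need membrane pixels located at 480 nm. That error, however, requires the 400 nm channel, which you never record. The compartments are nearly invisible at your wavelength, and you want only relative changes.

Use ordinary cell-body regions. Draw one around each cell, subtract background, normalise to its mean and calculate the correlations after dividing out each trace's fitted photobleaching trend, which would otherwise make unrelated cells correlate.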